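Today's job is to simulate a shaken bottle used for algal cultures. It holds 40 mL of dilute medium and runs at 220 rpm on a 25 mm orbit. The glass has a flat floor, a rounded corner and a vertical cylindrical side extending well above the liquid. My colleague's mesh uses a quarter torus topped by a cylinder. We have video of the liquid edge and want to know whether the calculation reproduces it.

A quarter torus makes me check what sits on top of it. Under an inward-leaning cone it leaves a kink, which can depress the computed crest and tail by a centimetre or more and add a spurious shoulder. Here the side is vertical. The arc also finishes vertically, so the two are already tangent, and I will use the mesh as supplied.

I will run a volume-of-fluid calculation with k-ω SST turbulence and a rotating horizontal acceleration of (2πn)²d₀/2. With n = 3.67 per second and d₀ = 0.025 m, that is about 6.6 m/s². Once the motion repeats, I will plot the height of liquid fraction 0.5 against angle from the centrifugal force. Sampling from about 0.05 to 1 mm off the glass should let me move past any nearly level film trace to a stable bulk outline.

Then I will judge the front, peak and tail individually, trusting the tail least because it fades into film. Accuracy established for conical flasks may not carry over to bottles, so our video has to decide whether the result is good enough.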